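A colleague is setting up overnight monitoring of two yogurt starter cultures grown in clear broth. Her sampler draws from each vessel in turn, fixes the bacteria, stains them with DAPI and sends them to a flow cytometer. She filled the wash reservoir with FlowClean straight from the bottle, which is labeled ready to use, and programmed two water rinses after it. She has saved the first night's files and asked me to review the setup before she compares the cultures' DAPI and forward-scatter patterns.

The reservoir needs changing before she goes further. It should hold 1% FlowClean, made from 5 mL of cleaner and 495 mL of ultrapure water. After each measurement, this should pass through everything the sample touched, including the cytometer connection, followed by two ultrapure water rinses.

Her sampler stains cells in the same parts it washes. Traces of the cleaner's protease and detergent probably outlast the rinses and act on the next sample during incubation. Both neat and 10% cleaner can distort the patterns, so an apparent change in her first night's files could be an artifact. Neat cleaner also removes cells little better than water does.

Support for the dilution is narrow, so she should check each starter. She can alternate culture and water through the full staining program about ten times, then divide each blank's cell concentration by the preceding culture's and multiply by 100. Around 1–4% is normal, and 0.1% is unrealistic. Once her patterns also match hand-stained and water-washed preparations within replicate variation, she should repeat the overnight run.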